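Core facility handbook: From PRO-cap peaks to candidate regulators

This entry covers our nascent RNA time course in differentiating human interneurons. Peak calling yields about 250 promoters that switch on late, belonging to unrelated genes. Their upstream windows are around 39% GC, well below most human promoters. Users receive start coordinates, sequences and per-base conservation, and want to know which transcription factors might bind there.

1. Above all, run discovery under two backgrounds, one from the few kilobases surrounding these peaks and one from all human promoters. With only the matched model, short AT-rich binding sites seem so likely by chance that a modest excess disappears among all the motifs searched.
2. Combine every candidate, adding those from Weeder. Neither background is known to be best, and the supporting evidence comes from a single gene family, so check that any established sites reappear.
3. Shuffle the windows 10,000 times, preserving dinucleotides, because the broad model can reward composition alone. Divide the observed count by the shuffled mean for enrichment, and take p as the share of shuffles equalling or exceeding it.
4. Test for clustering near starts, as expected of promoter elements. Compare proximal counts with an adjoining upstream window of equal size, using a one-sided binomial at 0.5.
5. Apply a one-sided rank-sum test to conservation at sites versus other promoter bases, since functional sites tend to persist.
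6. Favour motifs clearing all three after multiple-testing correction. Inspect the others' positions, as GC gradients can distort window comparisons.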